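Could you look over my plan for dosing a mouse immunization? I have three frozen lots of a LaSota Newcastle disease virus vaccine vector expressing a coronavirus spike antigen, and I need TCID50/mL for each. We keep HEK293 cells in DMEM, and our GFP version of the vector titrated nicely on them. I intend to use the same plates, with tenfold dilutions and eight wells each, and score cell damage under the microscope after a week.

Use adherent Vero cells in serum-free VP-SFM for these lots. Your GFP result does not establish that the vaccine leaves visible damage. On HEK293 it may round only scattered cells, so you would miss infected wells and give the mice more than intended. Each miss lowers your estimate by about a quarter. DF-1 is a poor fallback because it may show nothing.

Seed 15,000 Vero cells per well in 100 µL of VP-SFM with glutamine. Next day, replace this with 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin, giving mocks the same trypsin. Incubate at 37°C. On days 4 and 7, score aggregates of rounded cells or monolayer disruption absent from mocks. Use the spike vector as your positive control, since its aggregates may be smaller.

Your log10 titer per mL is x + (S − 0.5) + 1, where x is the log10 reciprocal of the last fully positive dilution and S sums positive fractions from that dilution onward, inclusive.

The evidence is limited, so first titrate one lot on both systems in triplicate.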